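A readout that asks little of a system can hide the loss of most of it. I noticed this while reading about lipid rafts. Proteins loosely attached to these membrane patches withstand cold detergent just as firmly attached ones do, and it takes moderate warming to tell them apart.

Ageing mouse ears show a similar pattern. They can emit almost youthful sounds from regions that have lost many outer hair cells. Perhaps the survivors are sufficient, though nobody is sure. In both cases, a normal signal overstates what remains.

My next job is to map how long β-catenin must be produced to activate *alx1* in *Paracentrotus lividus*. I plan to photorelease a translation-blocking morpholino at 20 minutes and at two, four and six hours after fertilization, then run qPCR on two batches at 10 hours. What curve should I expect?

Every group keeps the protein from the initial burst of translation. That is my loose attachment, or my surviving cells, and *alx1* is the forgiving test. The curve should be nearly flat, inviting the false conclusion that β-catenin is never needed.

In this species, 20 minutes of production already gives roughly control skeletogenic transcript levels, even in embryos that end up animalized. Dependence shows when translation is blocked before fertilization. I'll add that release point, check it against plain morpholino injected into eggs, and include light-only and unlit injected controls. If *alx1* vanishes only with the earliest block, I'll report 20 minutes as an upper bound on the production needed.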